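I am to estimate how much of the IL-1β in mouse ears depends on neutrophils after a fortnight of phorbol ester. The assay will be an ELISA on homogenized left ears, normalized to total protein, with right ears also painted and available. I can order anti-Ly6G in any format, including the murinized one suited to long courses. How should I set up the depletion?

I'll be taking a difference between two bulk totals and assigning it to one source. That calculation fails if a second source grows when the first is withdrawn, since the total records only the net change.

Monocytes make IL-1β too. If depleted ears contain more of them, I'll probably underestimate the neutrophil-dependent share, perhaps as zero. And murinized 1A8, however thoroughly it clears neutrophils, can push monocytes up in blood and skin. With no known cause or typical size, I can't correct for that on paper.

I'll order it with its isotype, then, and use the right ears for absolute neutrophil and monocyte counts, adding blood counts before and 24 hours after each dose. Merely finding monocytes alive won't satisfy me. If they outnumber those in inflamed controls, I'll rerun with rat 1A8 and its own isotype, accepting shallower depletion, and interpret the ELISA only once ear neutrophils are substantially down and monocytes demonstrably steady.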